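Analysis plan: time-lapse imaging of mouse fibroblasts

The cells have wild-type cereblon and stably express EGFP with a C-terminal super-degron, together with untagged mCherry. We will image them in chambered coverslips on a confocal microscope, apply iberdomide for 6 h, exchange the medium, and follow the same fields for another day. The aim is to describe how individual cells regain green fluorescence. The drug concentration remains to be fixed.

The natural first choice is 1 μM and thorough rinsing, since mouse cereblon recruits substrates poorly. However, after 0.1–1 μM, fluorescence rises at 3 h after washout and drops again by 6 h, even with a second wash. We will therefore use 10 nM, which depletes almost as quickly. Background-corrected EGFP/mCherry will be divided by the value in identically rinsed vehicle chambers. We expect roughly 70% of baseline by 3 h, and will call this recovery only if it holds at 6 and 24 h. Otherwise, we will reduce the dose.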